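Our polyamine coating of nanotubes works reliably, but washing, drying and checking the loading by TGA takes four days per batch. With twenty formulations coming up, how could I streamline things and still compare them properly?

I would run the formulations in parallel and compare loadings by nitrogen (CHN) analysis. In air or oxygen, oxidised tubes may burn along with a polyamine coating, so TGA can overstate loading even after subtracting a bare tube blank. Make two or three sets from one nanotube lot, each including your standard formulation so you can see variation between sets.

- Coat 20 to 50 mg each in centrifuge tubes, keeping concentration, sonication and time constant.
- Wash them together by centrifugation, or on a filter manifold if they pellet poorly. Establish the number of washes on the most polymer-rich sample, testing for amine with ninhydrin or TNBS, then use it throughout. Nitrogen-containing reagents and solvents must go too.
- Freeze-dry or vacuum-dry about 5 mg of each together overnight. Keep the rest wet, which also avoids redispersion trouble.
- Submit them with the uncoated tubes and each exact polymer used. From the nitrogen percentages, polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes).

If CHN is slow to get, run TGA under nitrogen with a 20 minute hold at 110 °C, then 20 °C/min to 600 °C. Normalise to dry mass, correct for uncoated tubes and polymer char, and validate against CHN on four or five samples. An autosampler should manage twenty in about two days. Alternatively, assay unbound polymer in the pooled supernatant and washes, checked the same way, though this is imprecise when little binds. Zeta potential saturates too early to rank loadings.

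Run your old and new procedures side by side once on the standard, then save triplicate preparations for the best three or four.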